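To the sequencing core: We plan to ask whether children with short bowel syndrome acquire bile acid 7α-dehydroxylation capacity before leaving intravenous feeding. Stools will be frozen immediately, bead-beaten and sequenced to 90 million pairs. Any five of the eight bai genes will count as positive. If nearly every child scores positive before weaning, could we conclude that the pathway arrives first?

Overgrowth during storage is no concern with immediate freezing. However, your rule identifies a population by markers that its neighbours may share, and in an unusual setting those neighbours get counted too. The antibody CC1, normally used to identify nerve-insulating cells, can also label neurons after spinal cord injury.

Short bowel stool is such a setting. Here baiA, baiB, baiCD, baiF and baiH can all appear with almost no secondary bile acids, probably because other bacteria carry related enzymes. Those five alone would satisfy your rule, so you could date the pathway's arrival far too early.

Base the call on baiE, requiring two independent fragments. Treat baiG and baiI as support, since real producers can lack either. Ask us to align against Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25, starting at 80% identity over 30 residues. Narrow references miss carriers, while looser thresholds can admit baiE-like genes from outside complete operons. The evidence for this rule is thin, so measure deoxycholic and lithocholic acids in some pre-weaning stools before claiming an order of events.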